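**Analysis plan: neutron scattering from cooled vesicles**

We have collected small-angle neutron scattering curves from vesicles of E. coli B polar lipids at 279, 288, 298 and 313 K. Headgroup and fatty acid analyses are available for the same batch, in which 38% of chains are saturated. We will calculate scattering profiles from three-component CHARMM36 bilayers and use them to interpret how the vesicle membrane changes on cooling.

The customary model uses the most plentiful native lipids, but it can over-order at low temperature because it loses chain variety and often gains saturation. We could then mistake artificial thickening for a property of the vesicles.

We will instead fit headgroups jointly with the saturated, unsaturated and cyclopropanated totals from all measured chains. Our starting mixture will be 72% POPE, 23% PG bearing two cy17:0 cis-9,10 chains, and 5% cardiolipin bearing one cy17:0, one oleoyl and two palmitoyl chains. Leaving saturated chains off PG brings saturation to 39%, which we will adjust to our batch. Oleoyl (18:1 Δ9) deliberately replaces native Δ11, because its mid-chain kink can restore the lost packing disorder.

Support for this substitution is inconsistent, and scattering may not resolve differences of a few hundredths of a nanometre. We will therefore validate against a full-composition simulation at all four temperatures, with microsecond replicates at 279 K. Acceptance will require similar values and slopes for area, thickness and trans dihedral fraction, allowing roughly 0.02 nm of excess thickness in the cold.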